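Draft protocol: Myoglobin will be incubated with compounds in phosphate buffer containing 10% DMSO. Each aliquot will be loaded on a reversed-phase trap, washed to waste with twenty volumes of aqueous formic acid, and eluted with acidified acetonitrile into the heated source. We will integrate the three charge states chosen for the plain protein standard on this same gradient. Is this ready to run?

Comments: Phosphate would ordinarily raise fears of suppression, but the wash removes it.

Borrowing windows from a standard in a different solvent is risky when an additive moves signal to other peaks. DMSO at roughly 5–15% can take charge off even acid-unfolded proteins, two or three charges near 15%, despite being slow to evaporate. Reports conflict, so anyone spraying such a mixture should check its envelope.

For that to happen, however, DMSO must share the droplets with the protein. Here it passes through the trap to waste, and samples and standard spray from the same eluent. The protocol is ready.

1. Equilibrate the trap and load the aliquot.
2. Wash with twenty volumes to waste, as drafted.
3. Elute into the source on the usual gradient.
4. Integrate the three established charge states.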